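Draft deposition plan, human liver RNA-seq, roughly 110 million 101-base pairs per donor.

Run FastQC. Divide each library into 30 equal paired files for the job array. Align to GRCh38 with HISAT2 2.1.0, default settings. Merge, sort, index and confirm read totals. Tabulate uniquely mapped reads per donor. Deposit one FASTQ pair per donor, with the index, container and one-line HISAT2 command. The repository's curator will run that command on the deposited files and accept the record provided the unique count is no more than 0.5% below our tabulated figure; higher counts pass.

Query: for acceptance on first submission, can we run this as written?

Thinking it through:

Acceptance depends on whether thirty separate alignments give essentially the same unique count as one alignment of the whole library. The deposited index and container remove reference and version differences, and checking totals catches lost chunks. Random choice among equally good locations changes where a multimapper lands, but should not make it unique.

Matching totals would nevertheless conceal any dependence of one read's alignment on other reads, and HISAT2 has such a dependence. By default, it remembers splice sites discovered earlier in a run and uses them for later reads. Each array job learns from about 3.7 million pairs, whereas the curator's run learns from 110 million.

Since higher counts pass, the direction matters. Additional junctions rescue some unaligned reads, which would help. However, common junctions are learned quickly even in a small chunk, and many reads with short overhangs already count as unique through soft clipping. The extra junctions accumulated in a long run will increasingly be rare or spurious. These can offer equally scoring placements for short read ends, turning unique reads into multimappers. Liver makes this more concerning because a few transcripts, such as albumin, supply both many opportunities for aberrant junctions and many reads that those junctions could affect.

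The curator's count could therefore be lower. A loss exceeding 0.5% is not certain, but it is a credible risk, and the plan should not be run as written. Make the array one job per donor, and tabulate counts from the exact FASTQ pair being deposited, using the deposited container and command, including its thread count. Any remaining variation between runs should then fall comfortably within the tolerance.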